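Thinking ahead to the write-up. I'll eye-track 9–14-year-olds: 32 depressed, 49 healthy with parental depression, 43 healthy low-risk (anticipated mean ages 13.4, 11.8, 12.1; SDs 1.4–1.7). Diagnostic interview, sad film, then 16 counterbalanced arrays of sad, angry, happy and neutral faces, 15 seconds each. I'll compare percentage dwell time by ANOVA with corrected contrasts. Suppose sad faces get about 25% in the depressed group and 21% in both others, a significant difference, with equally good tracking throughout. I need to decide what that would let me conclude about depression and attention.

Let's start with age, because free-viewing tasks were largely developed in adults, whose gaze control and emotion recognition are mature, and our children are still developing both. The depressed group is about a year and a half older than the others. For that to produce four percentage points, sad-face dwell would have to rise nearly three points a year, or roughly 13 to 14 points between ages nine and fourteen. That is implausibly steep for a measure sitting around 21 to 25%. Age might contribute a little, and with overlapping groups we can include it as a covariate, but we'd expect most of the difference to remain.

The task also assumes that participants stay engaged and can tell the expressions apart. By nine, children generally distinguish clear sad, angry and happy faces, and 15 seconds is ample time to inspect four. Tracking is equally good and positions are counterbalanced, so we have little reason to suspect a measurement artefact.

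Now let's draw four boxes. If our denominator is time on faces, even viewing gives each 25%. The depressed group then sits at an even share and the healthy groups below it. The group difference stands, but it could reflect reduced avoidance of sadness or a weaker pull towards happy faces, so we should show all four percentages before describing a preference for sadness.

We could conclude that, after a sad mood induction, currently depressed 9–14-year-olds spend about four percentage points more of their viewing time on sad faces than healthy peers, whether or not those peers have a parent with depression. We'd report the age-adjusted estimate alongside it. The similar healthy groups give no evidence that this measure marks familial risk, though a small effect remains possible. The pattern fits a correlate of current depression, and we'd need follow-up to learn whether it precedes or follows onset.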